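Dear colleague,

Seeing only β2-like currents, you might assume that a frog oocyte had received only that potassium channel subunit. But an equal mix of RNA for human β2 and mouse β3a looks much the same, though β3a is effective alone. Nobody knows where β2's advantage comes from.

You might also discard a purified oxygenase because a generous dose does nothing in a lysate that provides its partners. A smaller dose can work, probably because excess enzyme scatters those partners among incomplete assemblies. The mechanisms may differ, but in both mixtures the quantity put in is a poor guide to the quantity working.

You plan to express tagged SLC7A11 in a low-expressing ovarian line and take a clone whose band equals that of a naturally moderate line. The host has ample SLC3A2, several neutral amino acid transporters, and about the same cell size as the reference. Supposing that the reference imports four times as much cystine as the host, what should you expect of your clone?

You too are counting what goes into a mixture where others want the same support, and a component that gets less than its share contributes less than its dose implies. Your SLC7A11 resembles β3a in arriving with rivals, and the oxygenase in relying on borrowed partners. It needs SLC3A2 to reach the surface, as do some of the host's transporters. Unlike the oxygenase, it should still raise the total rate, but expect less than fourfold. Calling the clone equivalent would make any difference in phenotype look like an effect of cell background.

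Added SLC7A11 generally moves less cystine than the same amount of native protein, probably because SLC3A2 is contested. I can't tell you by how much. Please keep some clones with much heavier bands, and measure [14C]cystine uptake beside host and reference, in unstressed cells and within the linear range. Confirm specificity with erastin, and use whichever clone matches the reference in corrected counts per cell, heavy band and all.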